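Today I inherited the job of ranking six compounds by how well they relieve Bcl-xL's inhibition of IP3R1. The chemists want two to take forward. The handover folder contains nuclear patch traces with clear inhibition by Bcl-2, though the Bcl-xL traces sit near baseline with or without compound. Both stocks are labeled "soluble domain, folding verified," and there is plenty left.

I cannot rank relief without inhibition to relieve. "Soluble domain" suggests that the anchor was deleted, which purified Bcl-2 tolerates but which can silence even well-folded Bcl-xL. I'll make residues 1–233 and get an intact mass, because a gel could miss a clipped tail. Then I'll look for protection of dye-loaded liposomes against 100 nM Bax plus 20 nM cBid, expecting it at tens of nanomolar. The channel evidence is slim, so I'll compare old and new stocks at submaximal IP3. Compound testing starts once the validated protein reproducibly inhibits.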